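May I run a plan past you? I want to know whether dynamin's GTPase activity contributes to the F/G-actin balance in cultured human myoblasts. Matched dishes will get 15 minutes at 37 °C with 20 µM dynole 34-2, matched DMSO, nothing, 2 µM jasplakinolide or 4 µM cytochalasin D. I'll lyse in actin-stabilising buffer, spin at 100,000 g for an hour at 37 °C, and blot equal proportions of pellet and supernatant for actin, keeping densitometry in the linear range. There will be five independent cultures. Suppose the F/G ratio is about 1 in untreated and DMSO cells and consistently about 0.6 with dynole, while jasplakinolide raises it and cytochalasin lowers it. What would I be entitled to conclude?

The spin separates sedimentable filaments from soluble actin, so it reports the balance at lysis, whatever changed it. Jasplakinolide and cytochalasin show that the assay responds in both directions, and DMSO accounts for the solvent. Going from a ratio of 1 to 0.6 means that the pelleted share fell from 50% to about 38%. Across five cultures, I'd believe that shift.

The harder step is getting from dynole to dynamin. Dynole 34-2 is a greasy molecule with a long alkyl chain and a basic amine, the kind that partitions into membranes and accumulates in acidic compartments. At 20 µM, could it move actin without involving dynamin? Cortical actin is sensitive to membrane lipids, calcium and cell stress, and a modest disturbance of any of those could plausibly give a change this large. Fifteen minutes rules out most transcriptional effects, but actin turns over in seconds to minutes, so the short exposure doesn't protect you. Such an effect would occur only in the dynole dishes and could repeat perfectly in every culture. None of your controls would separate it from dynamin inhibition.

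So you could conclude that dynole 34-2 rapidly lowers the F/G ratio in these myoblasts. That fits a role for dynamin's GTPase activity but doesn't establish one.

I'd next deplete dynamin 2, and dynamin 1 if it is expressed, then repeat the treatment. If dynole lowers the ratio just as much with dynamin essentially gone, the effect is off-target. If the response disappears while cytochalasin can still lower the ratio, dynamin is implicated. The inactive analogue dynole 31-2 is a useful addition, though it can't exclude every other target. To tie the effect to GTPase activity specifically, compare rescue by wild-type dynamin 2 and a GTPase-defective mutant such as K44A, both at near-endogenous levels.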